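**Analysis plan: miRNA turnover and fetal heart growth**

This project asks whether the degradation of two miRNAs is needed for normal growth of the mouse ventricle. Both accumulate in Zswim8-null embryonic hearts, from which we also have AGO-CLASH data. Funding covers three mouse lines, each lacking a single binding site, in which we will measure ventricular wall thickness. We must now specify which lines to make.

The lines will be informative only if they remove true degradation triggers. Choosing the sites with most chimeras risks deleting ordinary targets, because mammalian counts predict triggering poorly. Chimeras will therefore establish binding only.

**Selection.** Duplexes will be predicted from UTR and noncoding peaks extended about 10 nucleotides upstream. Eligibility requires a perfect seed match, at most seven consecutive mismatches following it, and at least six contiguous pairs in the miRNA's final 13 nucleotides. Vertebrate phyloP must be positive over each of the two paired segments.

**Priority.** Eligible sites will be ordered by minimum free energy against the miRNA's 3′ region alone, most negative first, because degradation usually depends on pairing there. This approach has a mixed record across laboratories, so we will first verify that it places established triggers high in our data.

**Commitment.** About three candidates per miRNA will undergo CRISPR interference in cells that express them and degrade the miRNA through ZSWIM8. A mouse will be made only if two guides, and then endogenous site deletion, raise the miRNA without raising its passenger strand.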